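When is a weak result really a matter of location? Immune cells can make abundant CALHM6, a channel protein, yet release no detectable ATP through it when given the trigger for a sister channel. It is probably held indoors, away from the surface.

In an industrial yeast, the DNA cutter MAD7 usually edits much better once its standard nuclear entry signal is replaced with a particular native one. Improved delivery is a possible but untested explanation. Both proteins may be judged incapable when they are simply out of position.

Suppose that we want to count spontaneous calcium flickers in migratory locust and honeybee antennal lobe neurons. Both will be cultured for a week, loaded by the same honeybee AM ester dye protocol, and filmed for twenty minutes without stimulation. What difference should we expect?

Identical treatment need not put a molecule in identical places. A calcium dye needs the cytosol as the channel needs the surface and the cutter the nucleus. Wherever less remains there, small flickers will vanish, creating an apparent species difference.

Experience supplies the direction: locust cells may well look falsely quiet, because in culture they rapidly stow away and expel several common AM dyes. No trigger or address needs fixing, but the dye may need replacing. Start with Cal-520 AM, which loads locust neurons well at 8 µM for 90 minutes at 30 °C. Compare flickers only after it responds strongly in both species to 5 µM calcimycin, a calcium ionophore.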